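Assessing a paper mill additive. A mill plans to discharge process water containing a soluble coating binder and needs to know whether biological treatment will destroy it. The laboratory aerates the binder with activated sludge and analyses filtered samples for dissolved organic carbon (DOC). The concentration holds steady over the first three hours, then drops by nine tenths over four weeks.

Such a decline can come from mineralization or from breakdown products sorbing to sludge long after the three-hour check. DOC alone may therefore greatly overstate biodegradation. Measure DOC and oxygen consumption together in sealed bottles for 28 days, using 100–500 mg/L solids and 2.5–4 mg solids per mg test carbon. Divide blank-corrected oxygen consumption by the dose's theoretical demand, and judge by this value. A result below 60%, far short of DOC removal, suggests removal without mineralization. How often this happens is poorly established, so each material needs its own comparison.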